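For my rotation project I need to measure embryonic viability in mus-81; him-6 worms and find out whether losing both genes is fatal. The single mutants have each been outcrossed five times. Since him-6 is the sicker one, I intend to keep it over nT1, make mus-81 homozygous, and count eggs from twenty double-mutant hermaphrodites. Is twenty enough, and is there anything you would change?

The stock matters more than the number. Keep him-6 homozygous and put mus-81 over GFP-marked hT2 instead. Doubles descended from nT1 parents appear fully lethal despite having lost the balancer, while the hT2 route gives around 15–20% viability, against about 36% expected from independent effects. Score hatching from non-green daughters of green mothers. Because the discrepancy is unexplained and the evidence limited, also try balancer-free propagation with genotyping, and a second allele. If you get zero, confirm it through another balancer or unbalanced heterozygotes before blaming the genotype.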